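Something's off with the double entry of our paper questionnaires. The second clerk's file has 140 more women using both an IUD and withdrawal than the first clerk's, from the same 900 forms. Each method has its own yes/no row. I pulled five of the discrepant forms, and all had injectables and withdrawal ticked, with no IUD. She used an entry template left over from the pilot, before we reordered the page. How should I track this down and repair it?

The pilot template is almost certainly putting the injectables row into the IUD field, because she entered by position on a page whose order had changed. Confirm it by laying her template beside the final form, then entering a dummy form one tick at a time and seeing where each lands in the export.

Check every row on that page, since a reorder affects at least two, and injectable users without withdrawal will be wrong too. Match the files by form ID and cross each of her method columns against each of the first clerk's. Her IUD column should agree almost perfectly with the other's injectables. Look at this by entry date as well, in case she changed templates or began following the labels partway through.

If the mapping is consistent, keep the raw file untouched and reassign the columns in a script, all in one step so that none gets overwritten. Rerun the comparison, settle the remaining differences against the paper, and check about thirty forms where the clerks agree.

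If it is inconsistent, or the template lacks a row, have that page re-entered for all 900 forms on the correct template. Copying the first clerk's values would lose your independent check. Finally, retire the pilot template and see whether any other pages changed after the pilot.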